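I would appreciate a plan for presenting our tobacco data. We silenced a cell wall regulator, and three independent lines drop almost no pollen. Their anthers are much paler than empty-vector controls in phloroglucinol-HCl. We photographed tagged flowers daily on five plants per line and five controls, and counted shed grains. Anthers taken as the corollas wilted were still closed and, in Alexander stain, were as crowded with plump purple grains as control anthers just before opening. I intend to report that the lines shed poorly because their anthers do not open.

Lead with the image of a closed anther full of purple grains from a wilting flower, because it directly supports your conclusion. Pale phloroglucinol staining misleads when it stands in for that observation, since weakly stained anthers can open on schedule and have only aborted pollen to offer. Yours stay shut with a normal load of filled grains, so you can go ahead with the usual account of indehiscence.

1. Build the first panel around that image. Show each silenced line beside a control anther just before opening and a control of matching age. Include scale bars and state the flower ages.

2. Turn the daily photographs into a time course. Set corolla opening as day zero, and calculate the percentage of anthers open on each plant each day. Continue through wilting so that readers can distinguish a short delay from lasting closure.

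3. Summarise the shed pollen counts. Average flowers within each plant, then display the five plant values for each group. Anthers and flowers from one plant are subsamples and should not inflate your replication.

4. Compare each line with the empty-vector control, giving the difference and its confidence interval for both opening and shedding. Keep the lines separate, because agreement among independent transformants argues against an insertion-site effect.

5. Present the phloroglucinol images next. Say that they point to a difference in the quantity or makeup of lignin, since the reagent mainly responds to coniferaldehyde residues. Your finding that the anthers stay closed holds either way.

6. State the result plainly. You could write, "Silenced plants released little pollen because their anthers failed to dehisce, leaving cytoplasm-filled grains enclosed."

All of this can be done with the photographs and counts you have already collected.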